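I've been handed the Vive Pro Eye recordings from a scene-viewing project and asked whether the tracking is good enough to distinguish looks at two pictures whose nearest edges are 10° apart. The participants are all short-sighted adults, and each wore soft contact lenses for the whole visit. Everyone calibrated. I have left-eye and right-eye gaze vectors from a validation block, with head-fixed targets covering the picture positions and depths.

Short-sighted people in this headset make me think about fitting. Trouble arises when glasses push the rubber flaps against the headset lenses and cover the infrared illuminators, which can get trackable people excluded. That takes frames, though, and these participants wore contacts. Nobody was lost at calibration either, so there are no failures to trace to flaps or fog. Contact wearers generally track about as well as people who need no correction. I can do the ordinary validation.

1. I'll split the recordings by participant, target and eye. Combined gaze could conceal one badly tracked eye.
2. I'll throw away the first half second after each target appears, while gaze is still arriving, and keep the following second.
3. I'll count identical consecutive samples in that window. Some software repeats its last value when it loses the eye, and I don't want to mistake that for steady fixation.
4. I'll express the gaze direction g and the eye-to-target direction t as unit vectors in the same coordinates. Each sample's error is then arccos(g · t), converted to degrees.
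5. I'll take the mean of those angles as accuracy and their standard deviation as precision.
6. I'll look at each target location separately, because error tends to grow away from the center.
7. I'll compare the errors with the layout. A look at the inner edge of one picture must be displaced by 5° to cross the midpoint of the gap, so I want errors, including their scatter, comfortably below that.

If they are, I'll pad the picture regions to suit the measured error and report that the two can be distinguished. Any recording with errors too large gets flagged in the normal way. I see no reason to change the fitting procedure or call people back on account of their eyesight.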